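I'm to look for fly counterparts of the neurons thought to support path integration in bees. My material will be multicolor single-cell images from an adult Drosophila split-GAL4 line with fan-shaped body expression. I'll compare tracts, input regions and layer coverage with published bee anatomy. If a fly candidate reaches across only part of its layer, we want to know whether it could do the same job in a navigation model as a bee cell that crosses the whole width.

The obvious start is to pick the brightest fly cells, see that their shape recurs, and set them beside the bee drawings. But recurrence within my line can't reveal a distortion common to the line. At least one fly split-GAL4 line shows fan-shaped body arbors that cover only part of a layer, with one putative type covering roughly two-thirds. By report, many other arbors in it are cut short despite being complete in other lines. I could end up announcing a difference between bees and flies that belongs to one fly stock.

So a partial candidate goes into my notes as putative, along with its line and the number of cells I have.

Next I'll search the existing stacks for types already known to span a layer. For each single cell I'll take arbor width over layer width, then do the same for those types in an unrelated line, keeping the reporter constant and using several brains from each. If they come up short in mine, my candidate might be wider than it looks. If they don't, I can largely set aside a line-wide problem, though I still won't have confirmed the candidate. If there are no such types, I'll go directly to confirmation.

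That is where most of my effort belongs. I want another driver in which I can recognize the same cell, ideally with my reporter and with neither hemidriver in common. If none exists, I'll try an electron microscopy reconstruction, accepting that a single fly tells me little about variability. The cell may really be partial, and I'll believe that if the second source agrees.

While I look, I'll run the navigation model with the observed arbor and again with a full-width one. I'll use the conclusions that hold in both runs, and I won't reject a counterpart on width alone.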